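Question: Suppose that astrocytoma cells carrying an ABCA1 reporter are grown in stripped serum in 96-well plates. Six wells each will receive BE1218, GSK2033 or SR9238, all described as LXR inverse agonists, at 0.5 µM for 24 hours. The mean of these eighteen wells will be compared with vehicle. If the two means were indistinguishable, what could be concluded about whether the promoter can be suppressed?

Model answer: The design averages different agents on the strength of a shared description. An average represents its members only if they act alike, and analogues need not, probably because they promote different receptor-coregulator complexes. Opposing responses can then cancel. Here, increases in six wells could offset decreases in twelve, making a suppressible promoter look inert. The flat mean would therefore establish very little.

Cancellation is a real prospect, because published class and chemical family do not determine a ligand's direction at this promoter. GSK2033 and SR9238 take the reporter below baseline, while BE1218 is provisionally a partial activator.

Each compound should have its own concentration-response curve in these cells, run with vehicle and T0901317. Its score is 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A plateau near 100 marks a full agonist, a lower positive plateau a partial agonist, and a negative score a suppressor. SRC1 recruitment to LXRβ provides supporting evidence. Groups should be formed only afterwards, from the signed scores at 0.5 µM.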